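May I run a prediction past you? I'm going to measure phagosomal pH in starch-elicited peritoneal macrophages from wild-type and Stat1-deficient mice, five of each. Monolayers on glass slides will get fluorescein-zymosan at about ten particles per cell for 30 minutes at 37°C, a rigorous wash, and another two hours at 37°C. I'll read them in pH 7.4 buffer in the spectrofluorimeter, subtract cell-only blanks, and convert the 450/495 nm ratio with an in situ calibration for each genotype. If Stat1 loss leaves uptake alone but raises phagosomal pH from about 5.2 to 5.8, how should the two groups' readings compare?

We're measuring the protonation of all the fluorescein in the beam. Acid suppresses excitation at 495 nm much more than at 450 nm, so 450/495 falls as pH rises. With a pK near 6.4, roughly 6% is the bright dianion at pH 5.2 and 20% at 5.8, which is a workable contrast.

What else could look alkaline? Uningested particles would report the pH 7.4 buffer. To mimic the whole difference, though, roughly a sixth of the particles would have to remain outside in the deficient cultures alone. With equal uptake, rigorous washing and a two-hour chase, that is unlikely. A few percent outside in both groups would raise both estimates and narrow the gap without reversing it, and a trypan blue quench would reveal them.

Cell autofluorescence could also distort the dim acidic signal, but we subtract cell-only blanks and calibrate each genotype in situ. If Stat1 had no effect on pH, we should therefore get matching calibrated values.

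So we expect the Stat1-deficient cells to give a lower 450/495 ratio, mainly through stronger fluorescence at 495 nm excitation, with much less change at 450 nm. After conversion, they should read near pH 5.8, against about 5.2 for wild type.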